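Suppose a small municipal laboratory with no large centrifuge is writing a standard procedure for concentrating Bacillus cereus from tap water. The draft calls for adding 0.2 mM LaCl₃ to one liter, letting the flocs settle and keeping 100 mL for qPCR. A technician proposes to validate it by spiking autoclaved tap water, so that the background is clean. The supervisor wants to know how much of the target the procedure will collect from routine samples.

Question 1: Will the proposed validation answer the supervisor?

No. Capture can top 60% in autoclaved tap water and drop to around 10% or less in the same water left untreated. Since the retained portion is 10% of the volume, the procedure would then enrich nothing.

Question 2: What should the technician run?

The technician should spike non-autoclaved tap water at about 10⁶ CFU per liter. Two liters get lanthanum alone, and two get 20 mM sodium bicarbonate before the lanthanum. After 20 minutes of mixing and an hour of settling, the upper 900 mL is removed and the bottom 100 mL homogenized. With qPCR concentrations F for floc and S for supernatant, capture is 100F / (100F + 900S).

Question 3: Which recipe goes into the procedure?

Bicarbonate can put about 80% or more of B. cereus in the floc at this spike level, but that may not carry over to every supply, so the local comparison decides. Omit it if lanthanum alone exceeds 60%, and include it if it clearly raises a share near 10%. If neither meets the required detection limit, choose another concentration method.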